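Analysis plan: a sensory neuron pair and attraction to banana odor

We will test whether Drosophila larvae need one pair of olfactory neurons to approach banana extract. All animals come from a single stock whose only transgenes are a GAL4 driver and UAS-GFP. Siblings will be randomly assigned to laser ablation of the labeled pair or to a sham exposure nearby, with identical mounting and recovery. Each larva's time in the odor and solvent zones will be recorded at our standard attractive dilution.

We will compare ablated larvae directly with their sham siblings at the standard dilution. A driverless control and a dose pilot are needed with active UAS-TNT, whose strain can apparently lower attraction unaided. Here no animal carries TNT and both groups share one genotype, so no strain effect can separate them. Each larva's preference will be (odor time − solvent time)/(odor time + solvent time). We will apply Welch's t-test and report the mean difference with its 95% confidence interval, drawing conclusions for this dilution only.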